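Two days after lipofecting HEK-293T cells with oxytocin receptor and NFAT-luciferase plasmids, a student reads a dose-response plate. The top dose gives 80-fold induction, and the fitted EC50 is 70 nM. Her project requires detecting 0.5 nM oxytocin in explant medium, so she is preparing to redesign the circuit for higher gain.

**Does this curve justify redesigning?**
No. Co-transfected cells can appear upwards of a hundred times less sensitive than stable ones, even with strong induction.

**Would changing plasmid doses settle it?**
She cannot assume so. Copy numbers would remain uneven, which is the likely, though unproven, cause.

**What should she do?**
She should integrate at least the receptor by transposition, select for roughly ten days, and measure the pool's EC50 beside transient cells, since her receptor's shift is unknown. Higher gain is warranted only if stable cells cannot reliably detect 0.5 nM.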